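Evidence that a prerequisite is present overpredicts any outcome that needs more. In certain mutant mice, some liver cells stain for the enzyme that makes carbon tetrachloride harmful, yet a single dose causes no detectable injury. The cells possibly activate too little of the chemical to die.

Similarly, pancreatic progenitors grown from stem cells may display both accepted identity markers but generate few insulin-producing cells, possibly because their patterning is altered. In each case, the stain certifies less than the investigator needs to know.

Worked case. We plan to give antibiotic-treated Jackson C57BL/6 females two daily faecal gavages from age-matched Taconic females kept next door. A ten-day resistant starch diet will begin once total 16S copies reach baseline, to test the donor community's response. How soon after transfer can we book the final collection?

The schedule hangs on a prerequisite, which can be satisfied well ahead of the outcome. Load is the positive stain, and donor composition the result it fails to guarantee. The diet would start around day three, confounding its effects with continuing colonisation.

Load recovers even without transfer, so it cannot set the clock. Gavage takes about a week to yield a donor-like community, putting collection at day seventeen or later. Co-housing takes about a day. Pair each recipient with one untreated donor throughout, verify donor and native variants on days one and three, start the diet on day three, and book day thirteen. Schedule no reverse transfer until it has been piloted, because gavage may fail in that direction and co-housing cannot be presumed to succeed.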